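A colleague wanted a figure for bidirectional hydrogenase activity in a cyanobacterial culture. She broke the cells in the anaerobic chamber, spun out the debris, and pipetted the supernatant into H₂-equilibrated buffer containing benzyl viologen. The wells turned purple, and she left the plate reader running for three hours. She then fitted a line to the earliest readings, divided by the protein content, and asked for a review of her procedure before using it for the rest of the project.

The procedure needs two additions: desalt the supernatant anaerobically, then add reduced glutathione. Even in a chamber, untreated extract can stop reducing dye within about half an hour. Together, these steps can roughly double the maximal rate and sustain the reaction for hours. They probably remove small inhibitors or residual oxygen and favor reductive reactivation, although neither mechanism is established.

She should repeat the assay as follows, keeping everything anoxic.

1. Equilibrate a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, containing 10% glycerol. Load 0.5 mL of supernatant and elute the protein in about 2.5 mL.
2. Measure the eluted protein and dilute to 0.5 mg/mL, adding reduced glutathione to 2.5 mM. Make the stock fresh, because the oxidized form lowers rates.
3. Add one volume to ten volumes of H₂-equilibrated buffer at 30°C, giving 1 mM benzyl viologen.
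4. Follow absorbance at 545 nm for about 200 minutes, adjusting protein to keep readings in the linear range. Calibrate in the same plate with viologen reduced by titanium(III) citrate.
5. Calculate µmol H₂/min/mg as blank-corrected slope per minute × assay volume in mL ÷ (2 × absorbance per mM × mg protein in the well).

Her early fit could also mistake a lag for low activity. She should report the first 30 minutes, the steepest 30 minutes, and minutes 120–150.

Neither thiol alone nor hydrogenase-free extract should reduce the dye. She should also add hydrogenase-free extract to prereduced viologen, since extracts can reoxidize it and her slopes are net rates.

The evidence for this treatment is narrow, and preparations vary. Running untreated, desalted, and desalted-plus-glutathione portions of one extract will show what she gains.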